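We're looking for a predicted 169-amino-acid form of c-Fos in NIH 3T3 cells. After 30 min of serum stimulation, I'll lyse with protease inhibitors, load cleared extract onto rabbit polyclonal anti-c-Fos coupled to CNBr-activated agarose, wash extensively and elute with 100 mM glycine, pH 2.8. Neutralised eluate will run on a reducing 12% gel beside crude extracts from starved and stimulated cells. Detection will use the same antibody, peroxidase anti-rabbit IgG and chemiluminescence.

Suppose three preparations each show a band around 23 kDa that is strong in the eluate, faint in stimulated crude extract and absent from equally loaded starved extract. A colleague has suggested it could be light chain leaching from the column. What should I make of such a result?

Your colleague's route is chemically reasonable. CNBr coupling doesn't attach every antibody chain to the beads, so some IgG can escape during acid elution. Reduction then releases light chain at roughly 23 to 25 kDa, which an anti-rabbit IgG secondary can detect.

But follow each sample to the gel. The crude extracts never touch the column, so they contain no rabbit light chain. Leaching cannot produce a band there, much less one that appears only after serum stimulation. It could add to the eluate band, even substantially, so that lane's intensity alone doesn't measure enrichment. A mock elution from beads given only buffer would show how much it contributes.

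Following the cellular protein raises a different possibility. Full-length c-Fos is induced by serum and turns over quickly, so a fragment would be induced too, and would bind the same antibody. Inhibitors and the band's presence in crude extract argue against breakdown during purification, but cannot exclude cleavage in the cells. Likewise, using one antibody for capture and detection would carry an inducible cross-reacting protein through both steps. These possibilities limit how firmly you can name the band.

I would read this as a real, serum-induced, c-Fos-immunoreactive protein that light chain cannot explain away, and which the column probably enriches. Its size is compatible with your predicted form, since 169 residues gives roughly 19 kDa and Fos proteins tend to migrate slowly. Call it a candidate for that form, and use mass spectrometry of the eluate band, looking for distinguishing peptides or termini, to establish its identity.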